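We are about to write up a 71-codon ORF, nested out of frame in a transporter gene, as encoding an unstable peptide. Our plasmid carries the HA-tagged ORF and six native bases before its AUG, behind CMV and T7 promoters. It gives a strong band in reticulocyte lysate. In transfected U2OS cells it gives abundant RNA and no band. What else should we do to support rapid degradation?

A construct can translate well in lysate while ribosomes in cells scan past its start codon. Recognition of that codon can depend on native sequence far upstream of the Kozak motif, which your cloning removed. Your data therefore cannot yet distinguish a peptide that is destroyed from one that is barely made. The first two steps below matter most.

1. Set your present construct beside one containing everything from the relevant transcript's 5′ end through the ORF, and a third with that leader's AUGs mutated. The intact leader suits questions about regulation, and it can help despite its repressive AUGs. The AUG-free leader is the one to try for yield.
2. Transfect all three as DNA into U2OS cells and measure both peptide and mRNA. A long leader's advantage can be clear from plasmids, weaker from delivered mRNA, and reversed in lysate, so use the lysate product only as a size marker.
3. Tag the product of a downstream AUG in another frame. Less peptide and more downstream product, at similar mRNA levels, indicate a skipped start. Match the 3′ sequences throughout, because they can also affect output.
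4. Check whether expression survives removal of the upstream AUGs. If so, it does not require reinitiation, although the natural transcript might use that route.
5. Test an unrelated AUG-free leader of equal length and GC content, then progressively delete the native leader from its 5′ end. This separates sequence from length. Track yield as well as skipping, since they need not improve together.
6. Verify any band by mutating the peptide's own AUG.

This behavior has little documentation across genes and its mechanism is unknown, so it may not apply to yours. If the native leader brings out the same peptide, however, revise the claim. If the lanes remain blank, test degradation directly.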